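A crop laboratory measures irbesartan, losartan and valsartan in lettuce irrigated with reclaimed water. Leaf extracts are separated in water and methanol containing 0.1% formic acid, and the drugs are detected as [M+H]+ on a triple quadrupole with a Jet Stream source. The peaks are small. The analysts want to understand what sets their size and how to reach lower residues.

In the linear range, area = k × amount injected × ionization efficiency, where k covers transmission and detection. For equal injections, an area ratio between eluents therefore measures relative ionization efficiency.

Formic acid supplies protons, yet on this source most sartans give about tenfold more [M+H]+ with 1 mM ammonium fluoride instead. The factor depends on class: negative-mode acidic herbicides and perfluorinated acids shift only 20–40%.

Inject a 5 ng/mL standard repeatedly with each additive, flushing between them, and calculate gain = mean fluoride area / mean formic acid area. Tenfold rests on limited evidence, so verify each drug.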